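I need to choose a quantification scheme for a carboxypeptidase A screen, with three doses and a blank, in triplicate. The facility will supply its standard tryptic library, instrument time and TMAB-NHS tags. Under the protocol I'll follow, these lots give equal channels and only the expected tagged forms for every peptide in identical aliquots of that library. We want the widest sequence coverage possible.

Separate chemical treatments can create differences between samples by converting molecules into unintended forms. With these tags, impurities can iodinate Tyr and His or cyanylate Cys, faking or masking cleavage, so such peptides are ordinarily dropped altogether.

For that to happen, though, the lots must actually consume peptide. Identical aliquots would then show extra forms or uneven channels, and these reagents give neither on this very library. That is the condition for keeping everything.

So I'll tag each reaction, pool, and compare enzyme and blank intensities for all confidently identified peptides, including those with Tyr, His or Cys. Losses that grow with dose will count as cleavage.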